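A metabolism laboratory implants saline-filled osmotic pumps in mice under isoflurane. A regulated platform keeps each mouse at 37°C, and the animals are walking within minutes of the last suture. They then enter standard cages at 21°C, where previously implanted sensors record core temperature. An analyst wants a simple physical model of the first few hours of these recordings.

Start from C × dT/dt = M + P − k(T − Ta), where C is heat capacity, T core temperature, M metabolic heat, P platform heat, k thermal conductance, and Ta air temperature. Anesthesia lowers M and raises k, while P conceals the deficit. Transfer removes P before regulation recovers, despite rapid gas clearance. Temperature therefore falls until production matches loss, so a flat baseline fails even with saline. For rats, expect roughly 34.5°C at 45 minutes. That estimate is tentative and may not transfer to mice, so fit depth and timing from five-minute readings.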